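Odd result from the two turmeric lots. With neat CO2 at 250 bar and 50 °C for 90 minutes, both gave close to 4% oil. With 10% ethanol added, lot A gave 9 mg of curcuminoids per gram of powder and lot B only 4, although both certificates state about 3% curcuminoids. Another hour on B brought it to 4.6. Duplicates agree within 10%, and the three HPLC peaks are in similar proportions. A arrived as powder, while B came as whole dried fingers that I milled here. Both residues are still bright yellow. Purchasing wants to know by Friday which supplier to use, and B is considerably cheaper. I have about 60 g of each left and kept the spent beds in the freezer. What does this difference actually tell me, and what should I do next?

So far it tells you that B extracts less readily or contains less, and you can't yet say which. Against the certified 30 mg/g, you recovered only about 30% from A and 15% from B. My bet is that your milling left B coarser, which can hinder curcuminoids more than oil. Different moisture or curing comes next, then an optimistic certificate.

Assay both starting powders first, which takes a day. Grind a few grams of each below 250 µm, sonicate triplicate 100 mg portions in 25 mL of methanol for 30 minutes, and repeat until the extracts are nearly colorless. Pool each portion's extracts and run HPLC, keeping them out of the light. Do the spent beds too, since color says little. If the certificates are right, roughly 21 mg/g should remain in A and 25 in B. A shortfall despite good starting material suggests deposits in your lines.

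If B is near 3%, sieve both lots to the same size range, dry them alike, and run SFE duplicates at up to 10 g each. Buy B if the gap closes and the saving covers milling. If it persists, or B contains less, choose on cost per gram recovered. Should time run out, decide on price and the solvent assay.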